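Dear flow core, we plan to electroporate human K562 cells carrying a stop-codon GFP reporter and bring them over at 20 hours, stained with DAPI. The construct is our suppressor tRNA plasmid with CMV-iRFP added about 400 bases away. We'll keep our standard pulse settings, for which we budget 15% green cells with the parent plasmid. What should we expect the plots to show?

Your forecast depends on whether the added transcription unit leaves the original one alone. Genes placed close together on a plasmid needn't behave as they do apart, even when they rely on separate polymerases.

After lipofection of human cells, a strong Pol II cassette can shrink the population with Pol III tRNA activity to less than 2% at your time point. We can't say that electroporated K562 cells will follow suit, but we suspect you'll see a large iRFP population and far fewer than 15% green cells. Those few may be as bright as ever, so a report of marker percentage and GFP intensity would suggest that nothing had changed.

To find out, please bring a small pilot with the parent plasmid, the new construct, and the parent mixed with a separate iRFP plasmid. Use equal copy numbers, make up the mass with promoterless DNA, and add an iRFP-only sample to set background. We'll report GFP positives as a share of all live cells, separately from brightness. If the linked marker is costing you activity, the new construct should trail the parent. In that case, switch to the mixture, provided its percentage holds up.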